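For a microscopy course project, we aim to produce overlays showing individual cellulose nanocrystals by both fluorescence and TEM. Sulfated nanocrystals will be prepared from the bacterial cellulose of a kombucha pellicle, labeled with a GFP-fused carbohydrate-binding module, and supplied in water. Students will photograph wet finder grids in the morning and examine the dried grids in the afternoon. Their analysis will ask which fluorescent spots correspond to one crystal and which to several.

Labeled crystals of this kind move, and tend to form clumps, when a grid loaded from water dries. An afternoon image would therefore show a different arrangement from the morning's, and aligning the grid landmarks would not restore the crystals' identities. Drying the grids before class is a poor alternative because it removes much of the fluorescence. We will deposit the crystals in 1% gelatin, which reduces clumping and lets the same ones be recognized in both instruments.

Each group will proceed as follows.

1. Adjust the labeled suspension to 0.002 mg/mL and weigh it together with an equal mass of 2% food-grade gelatin. This is the step that matters most for the overlays.
2. Keep the tube at 45 °C for 15 minutes, then allow it to reach room temperature.
3. Pipette 5 µL onto a finder grid, give it 2 minutes to settle, and blot off the excess.
4. Photograph the fluorescence while the grid is still wet, recording each square's identifier. Select spots in the open areas, since signal from the bars interferes. The crystals will be bright, with no appreciable contribution from the gelatin.
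5. Leave the grid to dry, return to the recorded squares by TEM, and photograph each selected position. The crystals remain visible through the gelatin.
6. Bring the two images to the same scale and orientation using the grid landmarks, and superimpose them.
7. Classify each spot as an apparently single crystal, a group of crystals, or unmatched, and report all three counts.

Students should expect some spots to correspond to what looks like one crystal, and should not assign an unmatched spot to the nearest convenient object. The course overlays will be assembled from matched spots on the gelatin grids.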